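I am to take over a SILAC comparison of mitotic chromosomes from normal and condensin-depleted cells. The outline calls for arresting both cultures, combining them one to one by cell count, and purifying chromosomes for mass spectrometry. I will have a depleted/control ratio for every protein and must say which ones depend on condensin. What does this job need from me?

I need the raw histone ratios first. In DT40 cells lacking SMC2, combining cells up front makes nearly half the core histones seem lost, and H4 scaling alone doesn't repair the comparison. How far that extends is unsettled, so I'll check our sample. If the histones balance, the outline stands. If they shift together, I won't report histone loss or just rescale. I'll purify each culture's chromosomes separately, mix equal DNA by PicoGreen, confirm that the histones match, and only then divide every ratio by H4's.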